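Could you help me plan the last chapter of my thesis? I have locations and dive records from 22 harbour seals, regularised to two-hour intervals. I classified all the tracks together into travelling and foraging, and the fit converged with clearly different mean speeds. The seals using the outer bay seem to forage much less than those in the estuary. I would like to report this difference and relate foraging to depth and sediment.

First find out whether your outer-bay seals simply search more widely. A pooled hidden Markov model with one search state can assign loose, winding search to transit, even when it converges with distinct means. The loss may be negligible in one seal and large in another, so a single correction will fail. Separate fits would make states harder to compare while still allowing each seal only one search scale.

1. Assign two known states, one for location gaps over six hours and one for intervals with diving below half the maximum possible time, or about 44% of the interval.
2. Fit pooled models with two and three movement states. Use gamma step lengths, wrapped Cauchy turning angles with mean zero, and about 25 plausible random starts.
3. Name the three states focused search, broad search and transit, in order of increasing step length and straightness.
4. Map both classifications and plot the fitted distributions. This is the deciding step, since BIC tends to favour extra states. Heavily overlapping step distributions and meanders labelled transit suggest that two are too few. Keep the third if it restricts transit to fast, directed movement, and drop it if it forms no coherent pattern.
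5. Read the transition matrix. If search is nested, seals will mostly enter and leave focused search through broad search.
6. Tabulate focused, broad and total search for each seal. If the gap between bay and estuary closes, your apparent difference in effort may be one of scale.

If three states hold up, fit two logistic mixed models on depth and sediment, each with a random intercept for seal. Contrast search with transit, then focused with broad search, and calculate P(focused) = P(search) × P(focused | search).

Write "putative foraging" unless video or accelerometers confirm feeding. Broad search could include slow travel or be part of a continuum, and rest near haulouts can resemble search.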